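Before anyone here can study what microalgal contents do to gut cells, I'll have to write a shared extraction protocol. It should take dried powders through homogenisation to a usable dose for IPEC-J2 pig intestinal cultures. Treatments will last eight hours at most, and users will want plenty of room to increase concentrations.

I can't just write "homogenise and dilute". In these cells, over these times, prewashing allows roughly one to three orders of magnitude more Chlorella, Spirulina or Scenedesmus/Chlorella extract, with little benefit for Haematococcus. Species alone may not predict the gain, so every lot gets a paired test. I'll have users wash half twice in isotonic medium, restore the volume, homogenise both halves alike and compare damage across dilutions for the full exposure. Equal limits will mean skipping the wash. Where a gain persists at matched protein and the wanted activity survives, I'll specify washed powder.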